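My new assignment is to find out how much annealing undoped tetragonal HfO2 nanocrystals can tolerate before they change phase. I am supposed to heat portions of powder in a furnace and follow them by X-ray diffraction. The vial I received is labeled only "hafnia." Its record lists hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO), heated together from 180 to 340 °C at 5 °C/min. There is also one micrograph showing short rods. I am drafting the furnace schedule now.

I cannot measure the loss of a phase that was never there. That heating record and those rods point to monoclinic starting material, probably nucleated before the flask reached temperature. If I annealed it, I might wrongly conclude that even the mildest treatment destroys tetragonal hafnia.

I will scan the unheated powder and plan on a fresh synthesis. In the glovebox I will blend 2 mmol of each precursor and seal up the mixture. Only when 10 g of degassed TOPO is already at 340 °C under argon will I dump in the solids, stirring fast, with counterflow, shield, and hood in place for the vapors. I will try two hours, then cool to about 80 °C for acetone washing. A second batch added at 390 °C would give me slightly smaller tetragonal dots.

My baseline needs diffraction and low-dose TEM showing nearly round particles. Tetragonal and cubic patterns are hard to separate at this size, which I must state. Survival through processing is unknown, so I will rescan after stripping ligands and after every furnace step.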